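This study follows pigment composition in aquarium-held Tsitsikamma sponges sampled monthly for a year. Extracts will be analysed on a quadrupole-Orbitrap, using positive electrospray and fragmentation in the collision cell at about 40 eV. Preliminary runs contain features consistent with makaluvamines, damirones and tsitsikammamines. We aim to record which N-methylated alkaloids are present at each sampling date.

Fragment spectra arise when collisions give ions enough energy to break apart, and those ions can rearrange before they break. Pyrroloiminoquinones with no methyl group can expel •CH₃ (15.0235 Da) and CH₄ (16.0313 Da), apparently in this way. Orbitrap resolution cannot distinguish identical formulas, so neither loss will determine an assignment. We will proceed as follows.

1. We will measure mass bias with known compounds before setting matching windows. The two-decimal masses below are approximate.

2. We will establish each feature's class. HCN and CH₃NO losses point to unbranched makaluvamines, while CO losses in similarly small compounds point to damirones. A fragment at m/z 211.04 suggests a tsitsikammamine, and fragments at 249–251 suggest a discorhabdin.

3. As the deciding test, we will seek a CH₂ increase of 14.0157 Da over the unmethylated parent in both the precursor and core-retaining fragments. The expected pairs are 188.0818 and 202.0975 for makaluvamines, and 145.03 and 159.05 for tsitsikammamines.

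4. We will allow 77.9105 Da per retained bromine and consider whether an added carbon belongs to an O-methyl, S-methyl or side chain.

5. Agreement of formula and shifted fragments, or an N-methyl reference match, will be recorded as "putative N-methyl". Equivalent support for a methyl-free compound will be recorded as "putatively unmethylated", regardless of methyl loss. All other features will remain unassigned.

6. Because the markers rest on mostly putative annotations from one QToF at one energy, we will confirm that these criteria separate makaluvamines I and A on our instrument. Loss intensity will be used only if several standards of each kind separate cleanly within a class.

We expect gaps, since discorhabdins have no established N-methyl marker and putative 16,17-dehydro tsitsikammamines lack the listed fragments. Methyl positions will be reported only with NMR or a standard's matching retention time and spectrum.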